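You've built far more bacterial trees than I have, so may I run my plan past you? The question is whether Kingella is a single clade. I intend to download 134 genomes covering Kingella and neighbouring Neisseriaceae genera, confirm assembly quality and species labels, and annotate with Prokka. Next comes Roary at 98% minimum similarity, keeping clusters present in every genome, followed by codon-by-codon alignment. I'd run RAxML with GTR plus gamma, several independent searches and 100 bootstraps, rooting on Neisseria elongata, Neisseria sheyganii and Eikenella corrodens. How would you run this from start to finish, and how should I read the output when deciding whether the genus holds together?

I'd change the 98% cutoff before running anything, because it will probably leave you with few core genes, or none.

Could the threshold really affect the tree? Within one species I wouldn't worry much, but orthologous proteins across these genera often share only roughly 60–85% identity. Roary would split them into separate clusters, and requiring presence in all 134 genomes would then discard them. Any survivors would be exceptionally conserved or recently transferred, giving weak or misleading evidence about deep branches.

So I'd check completeness and contamination, verify labels by average nucleotide identity, and annotate with Prokka as planned. Make sure Alysiella, Simonsiella and Conchiformibius are included, since close relatives are what test the genus. Then I'd use OrthoFinder, keeping single-copy genes present in at least 95% of genomes, which should yield several hundred. If you prefer Roary, compare runs at about 60%, 70% and 80%.

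Align by codon, trim, concatenate and run your RAxML searches and bootstraps, partitioning by codon position. Add a more distant outgroup, such as Chromobacterium, to check your root.

Kingella holds together if one well-supported branch contains all its genomes and nothing else. Another genus nested inside with strong support means it doesn't, while weak support leaves the question open. Long concatenations readily give high bootstraps, so check that the deciding branch also appears in an amino acid tree and is favoured among individual gene trees.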